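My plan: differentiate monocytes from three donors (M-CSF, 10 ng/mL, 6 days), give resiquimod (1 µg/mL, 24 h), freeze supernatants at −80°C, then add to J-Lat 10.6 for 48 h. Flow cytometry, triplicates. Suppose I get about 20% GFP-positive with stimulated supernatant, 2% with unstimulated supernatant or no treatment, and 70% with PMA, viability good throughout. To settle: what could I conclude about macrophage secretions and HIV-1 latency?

I first want to know what travels in that supernatant besides secretions. Resiquimod will survive the incubation and freezing, so the reporter cells could see a good fraction of the original 1 µg/mL, which the unstimulated supernatant lacks. To explain a rise from 2% to 20%, though, it would need to signal substantially through TLR7 or TLR8 in the J-Lat cells themselves. These are Jurkat derivatives, which respond poorly to such agonists, whereas macrophages respond strongly by releasing TNF and other cytokines. TNF readily activates the J-Lat provirus through NF-κB. I therefore expect carryover to contribute little, and resiquimod medium incubated without macrophages should stay near 2%.

Next I consider the background ingredients and handling. Residual M-CSF, serum, spent medium and the freeze-thaw are shared with the unstimulated supernatant, which matches untreated cells, so they are not inducing GFP by themselves. Stimulated macrophages may exhaust their medium somewhat more, but good viability argues against stress or dying-cell autofluorescence creating an 18-point increase. Freezing might cost some cytokine activity, which would only understate the effect.

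I would conclude that resiquimod-stimulated macrophages release soluble factors that reactivate latent HIV-1 expression in J-Lat 10.6, while resting macrophages release too little to detect this way. The response is about tenfold over background and roughly a quarter of the PMA response after subtracting baseline. TNF is my leading candidate, and neutralising it would test that attribution, with the resiquimod-only wells as a cheap confirmation. The conclusion concerns proviral expression in one clone with one integration site, so it does not yet establish reactivation in patients' resting CD4 T cells or production of infectious virus.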